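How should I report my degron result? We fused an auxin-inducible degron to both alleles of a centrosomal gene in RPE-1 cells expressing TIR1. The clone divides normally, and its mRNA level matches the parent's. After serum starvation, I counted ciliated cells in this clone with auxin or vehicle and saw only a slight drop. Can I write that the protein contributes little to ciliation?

Comparing auxin with vehicle assumes that the tagged protein works normally beforehand. A tag or background degradation can already impair ciliation despite normal mRNA and growth, leaving auxin little to remove.

Count cilia, with and without auxin, in the untagged parent, your clone, and your clone carrying an untagged copy under its native promoter. Divide both of your clone's values by the equally treated parent's to get the baseline and total effects. If the baseline is low and the added copy restores it, the protein matters, however little auxin changes.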